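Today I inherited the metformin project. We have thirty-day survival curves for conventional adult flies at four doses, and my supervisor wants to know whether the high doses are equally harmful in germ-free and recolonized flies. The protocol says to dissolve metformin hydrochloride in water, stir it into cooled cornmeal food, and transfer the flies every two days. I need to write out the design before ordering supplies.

Can I carry the recipe over unchanged? I would hesitate if it contained DMSO. At 2.5%, that solvent can kill germ-free adults even though conventional flies tolerate it, and the extra deaths get blamed on the drug. A solvent-free control only uncovers the loss. With such a recipe, I would start around 0.25% and check the vehicle separately in every microbial condition, including the recolonized one.

But this stock is made in water, which the food already contains. There is no solvent to lower and no reason for a solvent pilot. I will use the existing protocol.

1. I will keep the four doses, the diet and the thirty-day duration.
2. I will dissolve the metformin completely and filter sterilize it, so that dosing introduces no microbes.
3. I will calculate stock volume as final dose times final food volume divided by stock concentration. I will top up each addition to the same volume with sterile water and mix it into cooled sterile food.
4. Each microbial condition will get its own zero-dose food with that same volume of water. This serves as both its vehicle control and its untreated baseline.
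5. I will run conventional, germ-free and recolonized flies together, matched for age and density, with replicate vials at every dose. Males and females will be scored separately because their sensitivity can differ.
6. I will transfer flies aseptically every two days, record deaths and escapes, and confirm microbial status at the start and end.
7. I will inspect control survival, estimate metformin's effect against each condition's own baseline, and compare those effects across conditions.

If germ-free flies prove more sensitive, I can read that as an effect of microbial status on the response to metformin, although survival alone will not give me the mechanism. I can order the usual supplies.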